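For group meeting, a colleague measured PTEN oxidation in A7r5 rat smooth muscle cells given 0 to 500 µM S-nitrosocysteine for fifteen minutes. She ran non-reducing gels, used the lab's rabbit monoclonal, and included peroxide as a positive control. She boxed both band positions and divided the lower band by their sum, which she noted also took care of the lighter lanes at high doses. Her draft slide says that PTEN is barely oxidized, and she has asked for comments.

Dividing by the summed bands is how nearly everyone starts, but here it may cancel the very effect being sought. PTEN oxidized by S-nitrosocysteine can bind antibody weakly, so it vanishes from both numerator and denominator. A good peroxide control does not exclude this.

She should instead correct the upper, reduced band against a total-protein stain, call that R, and graph **100 × (1 − R_dose/R_untreated)**.

To establish why the lanes are lighter, she should divide each lysate, freed of excess alkylator, among vehicle, 20 mM ascorbate, and 20 mM DTT. The tubes stand for 30 minutes at 25°C in darkness, receive non-reducing buffer with 100 mM maleimide, and go on the same gel. If DTT brings all doses to an equal signal, the protein was present throughout. A lack of rescue by ascorbate, once validated on a known S-nitrosothiol, argues for a disulfide.

The new slide should say "loss of reduced PTEN," because this measure is not calibrated to absolute occupancy, and epitope masking remains an inference from one antibody.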